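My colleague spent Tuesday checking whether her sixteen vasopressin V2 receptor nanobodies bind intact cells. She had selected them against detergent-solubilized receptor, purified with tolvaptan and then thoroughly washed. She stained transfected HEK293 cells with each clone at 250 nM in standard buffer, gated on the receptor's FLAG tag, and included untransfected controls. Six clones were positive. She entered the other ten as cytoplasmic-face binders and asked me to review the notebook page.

Repeat the stain on all sixteen clones with saturating tolvaptan alongside vehicle. An extracellular nanobody may need contacts with both drug and receptor, and thorough washing before selection does not exclude such clones. In standard buffer, they look exactly like cytoplasmic-face binders. A related vaptan is no substitute, since a single changed group can destroy recognition.

Add wells for vasopressin, any ligand used during expression, and two other antagonists differing in bulk and substituents, because a clone occasionally prefers a drug it never encountered.

Load the cells with 10 µM ligand at 4°C for 30 minutes, then mix one-to-one with 500 nM nanobody for an hour. Every later buffer needs 5 µM ligand, or more if required for about 99% occupancy. The FLAG gate is sound, but the untransfected controls must receive each ligand too.

Using fivefold over background as an initial cutoff, record hits as ligand-independent, ligand-blocked, or ligand-dependent, and confirm dependence by titration. Change persistent negatives to "unassigned" and examine permeabilized cells. All ten could still be intracellular, but Tuesday's experiment cannot show that.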